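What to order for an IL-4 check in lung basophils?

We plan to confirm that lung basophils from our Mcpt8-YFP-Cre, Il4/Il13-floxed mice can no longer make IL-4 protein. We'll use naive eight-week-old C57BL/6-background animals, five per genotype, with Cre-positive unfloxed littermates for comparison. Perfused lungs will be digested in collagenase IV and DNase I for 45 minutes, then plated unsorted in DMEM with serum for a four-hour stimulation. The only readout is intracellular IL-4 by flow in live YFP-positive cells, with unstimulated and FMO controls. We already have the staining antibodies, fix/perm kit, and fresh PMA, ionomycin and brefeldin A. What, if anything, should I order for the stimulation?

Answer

The obvious candidates would be IL-3 or an IgE cross-linker, so consider what either would add. Both act through surface receptors, and cells from naive mice after 45 minutes in collagenase might respond unevenly. PMA and ionomycin bypass those receptors, basophils are already poised to transcribe Il4, and DMEM supplies ample calcium. For asking whether the cells can make the protein, your stimulus fits.

Then there's whether the IL-4 stays where you can stain it. Any preformed cytokine may escape on degranulation, which brefeldin won't prevent, but much of the four-hour response is newly made and passes through the ER and Golgi. Brefeldin present during stimulation traps that, so monensin adds little. It also holds back secretion from neighbouring T cells and other lung cells, making borrowed IL-4 an unlikely source of signal in your knockouts. Unsorted cultures are fine.

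Cell numbers will be modest, because basophils are scarce in naive lung and perfusion removes those circulating through it. Still, you're looking for near-complete loss of a strong response, which a few hundred gated cells per mouse can show. Your Cre-positive unfloxed littermates will reveal whether recovery and stimulation worked, so a technical failure shouldn't pass for a successful deletion.

The one thing I'd pause over is the YFP, since your whole gate depends on it. It's a soluble protein and has to be cross-linked in place before the membrane is opened. Ordinary formaldehyde-then-saponin cytokine kits generally preserve enough of a bright reporter, whereas transcription-factor buffers or alcohol can lose much of the signal. You haven't said which kit you own, so that is a conditional risk, and reading the label should settle it.

Order nothing for the stimulation, and run it with the PMA, ionomycin and brefeldin A you have. If the kit turns out to be the transcription-factor type, fix briefly in 2% formaldehyde before using it. I'd be surprised if your control basophils failed to give a clear IL-4 signal.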